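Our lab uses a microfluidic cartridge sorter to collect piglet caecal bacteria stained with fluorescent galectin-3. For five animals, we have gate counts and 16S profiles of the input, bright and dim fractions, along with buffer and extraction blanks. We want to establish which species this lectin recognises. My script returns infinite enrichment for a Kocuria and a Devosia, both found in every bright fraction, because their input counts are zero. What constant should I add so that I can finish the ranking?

Do not add one, because their positions would reflect whichever constant you chose. Move both to an unranked list for direct testing. Deleting them would also be a mistake. Although these genera suggest skin and soil, their origin cannot tell you whether galectin-3 recognises them, and sorting may have raised them above the detection limit.

Look first at your blanks, since reagent DNA also recurs across animals. Lower a variant's priority if it is comparably abundant there or in dim fractions of equal cell number.

For taxa reliably measured in the inputs, multiply the bright event proportion by the ratio of bright to input abundance, then average over piglets. Grow the leaders alongside the surviving unranked candidates, matching cultures by sequence variant.

Stain each culture at your sorting concentration and in a dilution series, with an unstained control. Accept binding only if lactose reduces it. Galectins do not need calcium, so EGTA inhibition is not required.

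There is too little evidence to predict which list will yield more binders, so test both. A negative culture remains inconclusive because glycans vary with strain and growth conditions.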